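Can a defeat in the laboratory be trusted? Wheat that resists the fungal disease bunt in the field can succumb after long artificial chilling and greenhouse growth. Early cold probably weakens some resistances, and breeders may discard useful genes as a result.

Heartworm larvae mislead similarly. Those grown in culture are paralysed by far less drug than those recovered from animals, probably because they develop poorly. Both tests exaggerate how easily an organism is overcome, though they need not share a mechanism.

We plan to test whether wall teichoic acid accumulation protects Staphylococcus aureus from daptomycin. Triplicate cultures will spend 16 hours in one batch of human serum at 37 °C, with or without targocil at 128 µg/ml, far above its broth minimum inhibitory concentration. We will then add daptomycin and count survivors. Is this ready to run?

The dose is justified entirely by behaviour in an artificial medium, and such evidence tends to promise too much. Broth is our greenhouse or culture dish, so the block may be weaker than intended, and unchanged survival would tell us little.

With targocil this does happen: D-alanylated teichoic acid stays above broth levels in serum. The reason is unknown, and, unlike with the larvae, a higher dose is not an established answer. Inhibitors of the first enzyme, TarO, do prevent the rise, so revise the plan.

1. Add separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml throughout.
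2. Include broth-grown and serum-only controls, and confirm by plating that the inhibitors are sublethal.
3. Measure polymer and D-alanine from equal cell numbers.
4. Interpret survival only where both remain at broth levels.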